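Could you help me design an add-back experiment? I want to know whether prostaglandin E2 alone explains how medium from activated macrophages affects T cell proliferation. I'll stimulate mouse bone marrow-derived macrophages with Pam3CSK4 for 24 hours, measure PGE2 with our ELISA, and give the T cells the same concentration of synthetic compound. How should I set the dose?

Validate the concentration first. In these cultures, ELISA can read notably above liquid chromatography with tandem mass spectrometry (LC-MS/MS), so your matched dose could be too high. Labs get differing results, and neither method has been shown more accurate here. Run three or four supernatants by both, alongside medium from stimulated, indomethacin-treated cells with and without a verified PGE2 spike near your sample level. Recalibrate and repeat if either misses the spike. Dose from ELISA only if both recover it and the samples agree. Otherwise, dose from spike-checked isotope-dilution LC-MS/MS.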